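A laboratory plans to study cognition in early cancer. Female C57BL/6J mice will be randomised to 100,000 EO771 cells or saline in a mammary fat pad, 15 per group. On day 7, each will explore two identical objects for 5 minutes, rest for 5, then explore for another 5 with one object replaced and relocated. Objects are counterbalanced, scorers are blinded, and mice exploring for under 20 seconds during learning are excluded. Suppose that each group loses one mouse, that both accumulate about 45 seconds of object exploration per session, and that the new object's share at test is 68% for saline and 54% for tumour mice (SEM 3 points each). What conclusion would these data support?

Object recognition was developed in healthy rodents, and relies on their seeing the objects, exploring them adequately and preferring novelty. Young adult C57BL/6J females are well suited to it, as the controls' 68% confirms. The concern is whether tumour-bearing mice remain willing explorers. Sickness would have to reduce sampling appreciably to explain the result, yet exploration times and exclusions match, and a day 7 tumour should be too small to hinder movement. A selective loss of interest in novelty remains possible, but nothing here favours it over poorer recognition.

With 14 mice per group, the 14-point difference has a standard error of about 4.2, giving t of about 3.3, p of about 0.003 and a 95% interval of roughly 5 to 23 points. Controls clearly exceed 50%, whereas tumour mice are not distinguishable from it, although a weak preference could remain.

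The data support the conclusion that EO771 tumours impair short-term recognition performance by day 7, without reducing object exploration. Because identity and position changed together, the deficit applies to combined object and place recognition and cannot be assigned to either alone.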